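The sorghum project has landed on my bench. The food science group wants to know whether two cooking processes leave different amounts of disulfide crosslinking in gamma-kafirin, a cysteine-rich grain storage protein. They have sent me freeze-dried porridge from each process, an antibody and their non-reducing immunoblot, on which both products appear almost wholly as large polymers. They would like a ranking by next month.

I will expose both extracts to a matched range of reductant strengths, initially 0, 1, 4, 10 and 30% β-mercaptoethanol. Their blot cannot distinguish barely tethered subunits from densely bonded ones, whereas incomplete reduction should release the barely tethered first. I shouldn't trust 4% to break everything in this protein.

After extracting with N-ethylmaleimide, I'll keep concentration, incubation and heating uniform. I'll rank the products by oligomer/(monomer + dimer + oligomer) at a dose that leaves the reference product partly dissociated. Fresh batches must confirm that ranking, which strictly describes how well each withstands reduction.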